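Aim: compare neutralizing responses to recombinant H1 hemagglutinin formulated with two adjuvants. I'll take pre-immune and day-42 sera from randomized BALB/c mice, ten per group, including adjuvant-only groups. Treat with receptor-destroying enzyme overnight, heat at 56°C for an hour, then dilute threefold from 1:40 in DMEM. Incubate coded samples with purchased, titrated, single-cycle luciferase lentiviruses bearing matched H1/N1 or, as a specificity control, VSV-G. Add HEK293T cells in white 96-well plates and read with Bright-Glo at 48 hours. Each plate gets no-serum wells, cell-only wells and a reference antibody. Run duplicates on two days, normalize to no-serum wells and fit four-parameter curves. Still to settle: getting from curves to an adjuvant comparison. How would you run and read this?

Before comparing curves, I need to know whether lost luciferase signal means antibody neutralization. Mouse serum contains nonspecific influenza inhibitors, which the receptor-destroying enzyme addresses. Leftover enzyme could strip sialic acid from the cells and mimic neutralization without affecting VSV-G. However, an hour at 56°C should inactivate it, along with complement, and identically treated pre-immune and adjuvant-only sera would expose any carryover. Toxicity or inhibition of the lentiviral core should show up with VSV-G.

H1 needs proteolytic activation, which HEK293T cells do not supply efficiently. Purchased stocks with a functional titer should already be activated, though, and a single cycle needs no further cleavage. The no-serum wells would reveal a failure immediately. Antibodies to N1 are an unlikely confounder because the mice received only hemagglutinin.

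That leaves the analysis. I would subtract cell-only background, normalize within each plate and fit against log dilution, with plateaus constrained near 0 and 100% neutralization. The titer is the reciprocal dilution giving 50% neutralization, using one dilution convention throughout. Sera that never cross that level are reported as below 40 or above the last dilution, without extrapolation. The reference antibody shows whether plates and days agree. Duplicates and repeat days combine into one log titer per mouse, leaving ten observations per group. Pre-immune sera establish background, but make poor denominators for fold rises because most should fall below the limit.

I am fairly confident that the controls cover the likely artifacts, so I would go ahead as planned. I would report the ratio of geometric mean day-42 titers between the two vaccine groups, with a 95% confidence interval from a Welch comparison of log titers, or its censored-data equivalent if titers fall out of range. An interval excluding one would favor an adjuvant for matched-strain neutralization at day 42, while a wide interval spanning one would leave the comparison unresolved.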